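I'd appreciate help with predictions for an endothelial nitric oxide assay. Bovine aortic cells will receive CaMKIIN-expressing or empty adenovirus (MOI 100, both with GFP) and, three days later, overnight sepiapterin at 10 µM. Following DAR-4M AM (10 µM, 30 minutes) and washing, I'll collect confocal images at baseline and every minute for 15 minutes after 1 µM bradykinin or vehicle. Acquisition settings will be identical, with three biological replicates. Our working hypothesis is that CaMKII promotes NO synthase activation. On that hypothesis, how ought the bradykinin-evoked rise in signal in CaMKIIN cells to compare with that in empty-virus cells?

The bradykinin-evoked rise should be smaller in the CaMKIIN cells than in the empty-virus cells, with a shallower initial slope and a lower signal at 15 minutes. Your hypothesis predicts a blunted response, but does not specify how large the reduction will be.

Bradykinin acts on B2 receptors to raise cytosolic calcium. Calcium-bound calmodulin then activates endothelial NO synthase directly and also switches on CaMKII. If the kinase promotes synthase activation, for example through phosphorylation of bovine Ser1179, inhibiting it with CaMKIIN removes that contribution. Direct activation by calmodulin remains available, so some response may well persist.

DAR-4M reacts with oxidation products of NO to form a stable fluorescent triazole, so its signal reflects accumulated production. Empty-virus cells should brighten fastest in the first few minutes and then more slowly as the calcium response wanes. CaMKIIN cells should follow a lower curve, while both vehicle groups should show only a slow drift.

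One might wonder whether GFP or the infection itself could distort this comparison. DAR-4M is a rhodamine, excited near 560 nm, where GFP absorbs very little, and any steady background drops out when you subtract the baseline. Both groups also receive the same viral dose, so neither factor should produce a difference in the evoked rise. Sepiapterin supplies tetrahydrobiopterin to both, helping to keep the synthase coupled and making NO.

For each virus, calculate the change from baseline, subtract the matching vehicle time course, and compare the early slopes or 15-minute values, using the three biological replicates as your sample size. A consistently smaller vehicle-corrected rise with CaMKIIN would support your hypothesis.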